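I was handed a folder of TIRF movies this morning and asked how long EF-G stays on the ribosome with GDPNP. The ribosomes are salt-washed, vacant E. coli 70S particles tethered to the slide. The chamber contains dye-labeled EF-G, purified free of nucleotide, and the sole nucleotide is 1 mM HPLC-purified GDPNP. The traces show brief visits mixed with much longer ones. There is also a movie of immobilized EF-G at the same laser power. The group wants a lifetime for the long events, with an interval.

Before fitting, I should ask what can end a long event. In mixtures of GDPNP and GTP, EF-G seems able to swap analog for GTP while on the ribosome, then hydrolyze it and leave. The long lifetime then depends on the ratio of the two, and I would need a titration to interpret it. This chamber holds only purified GDPNP, and the protein brings no nucleotide with it. Rescue by GTP cannot happen, so the ordinary dwell analysis answers the question.

1. I will select spots that behave as single molecules and mark each arrival and disappearance, using one threshold throughout. I will check that long events have continuous fluorescence, since a gap might separate two different proteins.

2. I will keep events that outlast the movie as censored observations. Discarding them would preferentially remove the longest stays.

3. I will fit the unbinned dwells by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast), where f is the slow fraction. Censored events will contribute their survival probability, and I will condition the likelihood on my shortest detectable dwell.

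4. I will overlay the fit on the survival curve to see whether two components describe the data.

5. I will get the bleaching lifetime from the immobilized protein and calculate 1/τ = 1/τslow − 1/τbleach. If bleaching is about ten times slower than departure, this is a small adjustment. If the observed lifetime is close to the bleaching lifetime, I will ask for movies at lower power.

6. I will bootstrap over ribosomes, resampling the bleaching data too, to obtain a 95% interval.

Then I can report the corrected value as the residence time of long-lived EF-G on vacant ribosomes in 1 mM GDPNP, along with the buffer and temperature. I have no reason to request a series of nucleotide mixtures.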